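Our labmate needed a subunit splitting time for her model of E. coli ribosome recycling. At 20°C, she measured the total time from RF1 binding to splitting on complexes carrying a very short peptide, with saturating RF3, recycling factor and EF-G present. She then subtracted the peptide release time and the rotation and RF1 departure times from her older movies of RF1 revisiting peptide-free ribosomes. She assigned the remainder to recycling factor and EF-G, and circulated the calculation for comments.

This calculation would make splitting look nearly half a minute slower than it is, and could wrongly identify recycling as the bottleneck. Her total includes a slow activation that precedes rotation on newly terminating ribosomes. Her older movies lack it, because revisited ribosomes are already activated. Subtracting peptide release removes only about 0.5 s, and saturating RF3 does not bypass the delay, so it ends up in the remainder.

She should measure binding to rotation on the same peptidyl-tRNA complexes, counting only the first RF1 arrival. Six-minute recordings at 10 frames per second, with dye lifetimes near 300 s, will capture a wait of around 30 s. She can then subtract that mean and the subsequent RF1 departure time from her total. Peptide release falls within the first interval and must not be subtracted again.

The model needs activation as its own RF3-independent step. All its inputs must share one temperature, since activation shrinks to less than a second at 30°C. Peptide length matters too, so she should use her own measured value.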